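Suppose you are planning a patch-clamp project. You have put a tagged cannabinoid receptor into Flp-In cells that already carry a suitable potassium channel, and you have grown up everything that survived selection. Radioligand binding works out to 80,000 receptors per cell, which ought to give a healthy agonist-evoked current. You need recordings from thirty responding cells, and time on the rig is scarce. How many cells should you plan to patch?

You might say thirty, plus a few for lost seals. But that assumes each cell resembles the average, and your pipette never meets an average. The antibiotic selected for resistance. Even with the gene at one shared site, some receptors give pools stretching from nothing detectable to enormous amounts. Others behave beautifully, and we lack good figures on how often each happens.

So write f for the fraction without receptor. The remaining cells average 80,000/(1 − f), and you need roughly 30/(1 − f) successful recordings. Try f at zero, a quarter and a half, and you get thirty, forty and sixty. Now vary the expressers' coefficient of variation from 0.35 to 1.5, and more cells may drop below what a visible current requires. These are what-if values, but your booking has already doubled, which tells you to measure.

Stain the extracellular tag on chilled live cells, run them through the cytometer beside the parental line, and plan from that histogram. Then patch a few dim cells as well, because receptor you cannot see may still signal.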